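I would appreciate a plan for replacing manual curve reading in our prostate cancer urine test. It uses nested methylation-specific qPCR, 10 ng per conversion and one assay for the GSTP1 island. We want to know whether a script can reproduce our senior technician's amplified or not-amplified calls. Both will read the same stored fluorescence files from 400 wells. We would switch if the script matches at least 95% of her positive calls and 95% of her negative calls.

Most people would put the two sets of calls in a two-by-two table, and that is the right approach here.

One assay per island falls short when the aim is to find cancers in low-input urine DNA, because assays on different regions and strands often detect different patients. Your technician and script, however, will read the very same curves. Whatever DNA entered a well, however it was methylated and however completely it was converted, both readers receive identical evidence. Any disagreement comes from how they read it, so the existing assay supplies everything you need.

1. Fix the script's baseline correction, fluorescence threshold and cycle cutoff before the comparison. The version you assess should be the version you intend to use.

2. Have the technician call all 400 wells by her normal procedure, without seeing the script's answers.

3. Run the script on those files and match the calls by plate and well.

4. Count the wells that both call positive as a, those only the technician calls positive as b, those only the script calls positive as c, and those both call negative as d.

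5. Calculate positive agreement as a/(a + b) and negative agreement as d/(c + d). Give each with its counts and a 95% confidence interval. Reporting them separately matches your two requirements and stops the more common kind of well from dominating the answer.

6. List the wells in b and c with their curves, so the report shows where the readers differ.

Apply your acceptance rule directly to those two proportions, and switch to the script for this assay when both reach 95%.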